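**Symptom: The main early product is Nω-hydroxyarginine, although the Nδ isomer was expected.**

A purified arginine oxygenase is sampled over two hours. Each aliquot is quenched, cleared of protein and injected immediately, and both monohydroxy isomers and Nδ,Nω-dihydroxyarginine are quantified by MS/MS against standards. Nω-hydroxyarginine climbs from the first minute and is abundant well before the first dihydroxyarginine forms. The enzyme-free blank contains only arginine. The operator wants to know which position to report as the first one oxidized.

**Diagnosis:** The enzyme hydroxylates Nω directly.

An Nω signal can mislead when a sample already holds dihydroxyarginine, because that compound can shed a hydroxyl spontaneously and leave an isomer the enzyme never made. In such cases, one lets the protein-free sample stand and measures it again to see what grows. Here, however, the Nω isomer is plentiful before there is any dihydroxy product to decompose. A breakdown product would trail its parent, so this assignment needs no aging experiment.

**Action:** Read the time course in the ordinary way.

1. Plot the concentration of each product against reaction time.
2. Fit a line to the early, linear points that precede dihydroxyarginine formation. The Nω slope gives the initial rate of hydroxylation at that position.
3. Draw a solid arrow from arginine to Nω-hydroxyarginine.
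4. If you also want to establish the second step, supply Nω-hydroxyarginine as substrate and look for enzyme-dependent dihydroxyarginine formation.

Nothing in the assay needs repair. Direct Nω hydroxylation is well-established chemistry, which nitric oxide synthase also performs.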